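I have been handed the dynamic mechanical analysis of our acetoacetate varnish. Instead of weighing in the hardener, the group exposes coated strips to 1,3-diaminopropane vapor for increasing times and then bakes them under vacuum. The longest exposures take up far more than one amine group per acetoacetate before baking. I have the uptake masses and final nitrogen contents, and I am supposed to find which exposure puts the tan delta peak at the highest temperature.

Exposure is really feed ratio, so I cannot assume that longer is better. Surplus diaminopropane, bound at one end, can apparently cyclize onto its own enamine. That six-membered aminal survives baking and bridges nothing, so Tg could peak and fall even with stoichiometric nitrogen. I will sample uptakes closely between 1 and 2.5 amines per acetoacetate, expecting the best near 1.0–1.2. Controls mixed with a long diamine should plateau. Since the mechanism is unproven, I will also check whether rubbery modulus drops at long exposures.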